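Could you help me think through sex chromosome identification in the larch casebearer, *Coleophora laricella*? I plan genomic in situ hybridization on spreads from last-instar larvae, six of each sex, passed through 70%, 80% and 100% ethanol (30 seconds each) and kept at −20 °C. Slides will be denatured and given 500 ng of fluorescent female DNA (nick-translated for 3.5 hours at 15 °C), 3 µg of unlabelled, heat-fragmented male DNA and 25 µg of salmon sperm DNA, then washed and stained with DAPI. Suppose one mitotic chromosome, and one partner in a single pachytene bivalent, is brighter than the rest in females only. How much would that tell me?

Let me follow the labelled DNA. It comes from females, so it contains autosomal, Z and any W sequences. Nick translation cuts it into short labelled pieces, and overdigestion would mainly give weak signal everywhere. After denaturation, each piece can reanneal in solution, pair with the sixfold excess of male DNA, or bind a chromosome. Shared repeats are preferentially mopped up, while female-specific or female-enriched sequences remain more available. Salmon sperm DNA reduces nonspecific sticking, and washing removes loose probe. Ethanol dehydration and cold storage should leave the chromosomal targets in place.

I wonder whether the remaining probe could simply light up a dense block of shared repeats, since competition is incomplete. An autosomal block should appear in both sexes, often on both homologues, and a Z block should appear twice in males. A polymorphic autosomal block would have to sort perfectly with sex across twelve larvae, which is very unlikely. Shared repeats amplified on the W could contribute, but they would still mark the right chromosome.

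At imaging, an overlap or compact chromatin could also look bright. Yet chance overlaps would not repeatedly select one mitotic chromosome and one pachytene partner in females alone, and the DAPI image lets me check for them. Agreement between the two stages is persuasive.

I would take this as strong evidence that the bright chromosome is the W and its pachytene partner is the Z, supporting a WZ female and ZZ male system, particularly if chromosome counts match between the sexes. It would show that the W is differentiated in sequence content or repeat abundance, without separating female-specific sequences from enriched shared repeats. It would not establish the chromosomes' ancestry or whether they include a fused autosome, which would need gene mapping or comparisons of gene dose between the sexes.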